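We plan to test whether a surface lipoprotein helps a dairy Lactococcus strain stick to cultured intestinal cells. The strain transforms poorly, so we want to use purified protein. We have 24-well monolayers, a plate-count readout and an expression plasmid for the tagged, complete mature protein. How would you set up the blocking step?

Start with what your plasmid encodes: a whole protein, which might have affinity for each of the surfaces you hope to separate. Such a molecule can behave like double-sided tape. If yours sticks to lactococci as well as intestinal cells, more bacteria will survive the washes, and the colony counts could hide a real role in adhesion.

In Lactobacillus, a full-length adhesin can reverse the assay this way, giving ten times the adhesion or more. Whether yours does needs checking. Stain intact bacteria and intestinal cells separately with the protein, and compare each with antibody alone by flow cytometry. If only the intestinal cells bind it, use it unchanged. If both do, express just the predicted ligand-binding domain, dropping the N-terminal region first, and confirm that only host binding survives. Add that fragment with the bacteria for an hour, starting at 0.1–10 µg/ml, alongside matched wells of full-length and irrelevant protein.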